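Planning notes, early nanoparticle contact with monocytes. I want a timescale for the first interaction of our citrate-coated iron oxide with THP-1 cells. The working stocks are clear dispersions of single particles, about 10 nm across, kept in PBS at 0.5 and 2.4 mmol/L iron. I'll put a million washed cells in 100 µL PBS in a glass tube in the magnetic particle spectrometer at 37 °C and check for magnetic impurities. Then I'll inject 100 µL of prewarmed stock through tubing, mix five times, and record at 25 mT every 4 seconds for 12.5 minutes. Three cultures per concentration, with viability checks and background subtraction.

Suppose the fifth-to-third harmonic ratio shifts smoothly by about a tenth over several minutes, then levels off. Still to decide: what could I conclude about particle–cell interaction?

Your harmonic ratio reports how the particles' moments follow the field. It is largely independent of iron amount, but responds to clustering and restricted rotation anywhere in the coil, so it's worth asking what would happen without cells.

Injection could cause aggregation if the particles met a new, saltier medium. Yours are already dispersed in PBS and prewarmed, and are only diluted twofold into the same buffer. Field-driven clustering is also unlikely: for 10 nm cores, magnetic attraction at contact is roughly the thermal energy or less, too weak to hold chains together against citrate repulsion. Without cells, I'd expect an essentially flat trace, with any drift well short of a tenth.

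The cells could also release proteins or ions that cluster particles in solution. Washing and the short run should leave little of this material compared with the surface of a million viable cells, so it is the less likely source. Injecting stock into supernatant from identically held cells would check both possibilities at once.

You could reasonably conclude that the particles interact with THP-1 cells within minutes, most likely by binding and clustering at the cell surface and its glycocalyx. Report the half-time at each concentration as an apparent timescale for that magnetic change, at final iron concentrations of 0.25 and 1.2 mmol/L. The signal averages over free and bound particles, so a shift of a tenth doesn't mean that a tenth have bound. The plateau means that the average magnetic state has stabilised, and doesn't by itself establish saturation or internalisation.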